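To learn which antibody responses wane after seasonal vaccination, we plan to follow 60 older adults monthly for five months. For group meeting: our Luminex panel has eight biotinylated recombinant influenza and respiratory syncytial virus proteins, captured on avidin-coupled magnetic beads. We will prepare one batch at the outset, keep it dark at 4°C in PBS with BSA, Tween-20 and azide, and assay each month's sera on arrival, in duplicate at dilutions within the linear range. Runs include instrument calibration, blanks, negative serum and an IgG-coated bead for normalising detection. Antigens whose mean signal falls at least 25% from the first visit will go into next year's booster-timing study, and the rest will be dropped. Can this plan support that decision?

I need a 25% fall in signal to mean a fall in antibody, separately for each antigen. Duplicates and 60 paired participants should keep random error manageable, and linear-range dilutions deal with saturation. Calibration covers the reader, blanks and negative serum cover background, and the IgG bead covers the detection reagent.

What else changes between visits? The beads age, exactly in step with time since vaccination. Azide prevents microbial growth, darkness protects the dyes, and avidin holds biotin tightly. None of that ensures that a recombinant protein stays folded for five months at 4°C. Viral proteins can lose conformational epitopes or oligomeric structure, and I would expect eight different ones to do so at different rates.

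Would any control notice? The IgG bead carries no viral antigen, and negative serum has essentially no specific signal to lose. Both could look perfect while an antigen deteriorated. A loss of only 6% a month compounds to about 27% over five months, enough to select an antigen whose antibodies had not waned at all. I don't know that these beads will decay, but this design cannot distinguish that from waning.

Fresh beads each month would substitute batch variation for ageing. A frozen positive pool would reveal drift, but might not correct it, because people recognise different epitopes. Since the decision is for next year's study, nothing in it requires monthly results, and serum IgG keeps well frozen. I can therefore remove the confounding altogether.

As written, the plan cannot support the decision. I would keep the monthly visits, store serum aliquots at −80°C, and assay them all at the end on one freshly prepared bead batch, with each person's complete series on the same plate, before applying the 25% rule.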